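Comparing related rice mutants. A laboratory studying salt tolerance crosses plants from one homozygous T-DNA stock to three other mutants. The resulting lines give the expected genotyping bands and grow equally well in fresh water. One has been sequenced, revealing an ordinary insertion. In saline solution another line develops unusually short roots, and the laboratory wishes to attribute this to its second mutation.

That attribution requires examining the shared insertion in each line. Genotyping primers report only the insertion and the loss of the intact allele. A homozygous stock can therefore contain chromosomes with and without a large neighbouring duplication, and separate crosses can fix different ones. Fresh water may conceal the consequences, and a sequenced relative speaks only for itself.

Collect long reads from all three lines, using the generation tested in salt, and assemble each locus separately. Because a duplication can exceed the read length, also plot depth for several hundred kilobases either side, scaled to the genome-wide median. Values near 1, 1.5 and 2 indicate no duplication, a heterozygous one and a homozygous one. Locate the breakpoints with split reads, then test by PCR whether the variant cosegregates with short roots.

Score the parental stock plant by plant in salt, where distinct classes would suggest a mixture. Finally, rebuild the key genotype with an independent allele of the shared gene. Evidence on how often related lines differ is scant, so report structure only where it was measured.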